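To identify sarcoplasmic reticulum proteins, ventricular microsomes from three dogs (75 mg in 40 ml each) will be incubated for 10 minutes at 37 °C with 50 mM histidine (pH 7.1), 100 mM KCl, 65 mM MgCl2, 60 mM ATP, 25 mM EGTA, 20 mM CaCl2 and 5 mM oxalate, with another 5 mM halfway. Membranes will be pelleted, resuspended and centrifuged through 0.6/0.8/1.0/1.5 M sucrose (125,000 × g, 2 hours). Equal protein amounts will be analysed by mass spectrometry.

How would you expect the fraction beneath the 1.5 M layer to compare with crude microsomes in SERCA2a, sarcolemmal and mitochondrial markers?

We're relying on SERCA to fill its own vesicles with dense calcium oxalate, so let's check the supplies. In 40 ml we have 800 µmol of calcium, 400 µmol of oxalate after both additions, and 2,400 µmol of ATP. At a rough uptake rate of 0.2 to 0.5 µmol per mg per minute, 75 mg takes up 150 to 375 µmol in ten minutes. Uptake may slow as oxalate and free calcium fall, but by then the vesicles carry micromoles of mineral per milligram, ample to make them sink. ATP should last even with other ATPases working.

Could calcium oxalate precipitate outside and drag everything down? The totals look alarming, but EGTA holds free calcium at roughly 1 µM, enough to drive SERCA. With several millimolar magnesium left over from ATP binding to complex some oxalate, bulk precipitation is unlikely in ten minutes. It occurs inside, where calcium is concentrated.

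Could other membranes sink too? Sucrose at 1.5 M has a density near 1.19 g/ml. Sarcolemma is lighter and does not load appreciably with oxalate. Mitochondrial fragments come closer, but their calcium uptake should be slow at this free calcium and magnesium, so most should remain at or above that layer.

Per equal protein, we therefore expect the bottom fraction to be enriched in SERCA2a, roughly two- to fourfold over crude microsomes, and clearly depleted of sarcolemmal markers such as Na/K-ATPase and mitochondrial markers such as cytochrome oxidase. Mass spectrometry will still detect some of both, particularly mitochondrial proteins.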